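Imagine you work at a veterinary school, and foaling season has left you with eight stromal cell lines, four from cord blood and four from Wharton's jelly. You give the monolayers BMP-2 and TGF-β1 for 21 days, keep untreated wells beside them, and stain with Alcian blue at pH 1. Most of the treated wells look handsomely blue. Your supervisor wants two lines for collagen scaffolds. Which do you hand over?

You can't say until you know what is blue. Cells that will build hardly any cartilage can stain just as strongly, only internally. Measuring total dye rewards them, even per cell, and untreated wells can't cancel staining that treatment brings on.

So code the wells and, before extracting anything, take brightfield and phase images at 10× and 20×. Watch the gaps between cells. Are they clear, or does blue spread across them? Label fields unstained, intracellular, extracellular or mixed, leaving clumps unresolved unless matrix shows at their rims.

Only extracellular blue that repeatedly beats the controls earns a pass. Then take the fraction of treated fields with matrix and subtract the untreated fraction. List the scores by tissue. If lines tie within replicate scatter, favour cord blood, though a jelly line that deposits matrix stays eligible.

The evidence is thin, and this score is unvalidated. So check your scaffolds at day 28 for safranin O staining, collagen II, collagen I and mineral, and squeeze in a rejected line to see whether you chose well.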